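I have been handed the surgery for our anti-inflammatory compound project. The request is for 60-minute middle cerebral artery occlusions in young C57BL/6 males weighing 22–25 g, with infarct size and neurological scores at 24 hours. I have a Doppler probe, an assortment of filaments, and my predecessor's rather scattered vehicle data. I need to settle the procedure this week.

The usual routine closes the common carotid to deepen ischemia, but that can cause a second stroke. Around half of these mice have a posterior cerebral artery that depends on carotid blood. If it goes short, the hippocampus and thalamus can infarct, about doubling the lesion and worsening scores. That might explain the old scatter.

So I will keep the common carotid open, without even a temporary clip. Entering through it would save 10–15 minutes but defeat the purpose. I will use the external carotid stump and control bleeding with suture tension.

Is that enough? No, because collateral flow would leave the ischemia shallow and variable. I need a releasable pterygopalatine tie for the hour. A long coating could still plug the posterior artery's origin, so I will pick 1.5 mm, at 0.23 mm diameter.

If Doppler falls by 80% or less, I will recheck the filament and tie. Other labs have had mixed results, so I must look at posterior sections from my own practice animals before trusting this.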